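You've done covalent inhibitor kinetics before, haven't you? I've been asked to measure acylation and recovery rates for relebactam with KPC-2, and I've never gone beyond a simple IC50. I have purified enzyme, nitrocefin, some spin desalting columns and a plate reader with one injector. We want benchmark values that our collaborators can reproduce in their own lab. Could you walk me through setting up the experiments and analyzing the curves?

I haven't worked at a bench, but the standard approach suits your equipment: progress curves for acylation and jump dilution for recovery. Relebactam acylates reversibly, so report k2/K and koff.

1. Fix the conditions, for example 10 mM HEPES at pH 7.0 with 150 mM NaCl and 0.1 mg/mL BSA, 25 °C, 200 µL per well and detection at 486 nm. Avoid phosphate, including PBS, because it competes for KPC-2's active site and would likely lower your k2/K even after the substrate correction in step 4. Keep the HEPES dilute, since it also raises Km at high concentrations. Measure nitrocefin Km in this buffer using about 5 to 200 µM.

2. Choose an enzyme concentration that keeps uninhibited traces linear, with about 10% substrate consumption or less. Start near 50 pM.

3. For acylation, inject enzyme into 100 µM nitrocefin plus relebactam, initially 0.25 to 16 µM in twofold steps. Read every 5 seconds for 15 minutes, including uninhibited and enzyme-free controls. Prime the injector with enzyme solution to limit adsorption losses.

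4. Fit each trace to A = A0 + vs·t + (vi − vs)(1 − exp(−kobs·t))/kobs, where vi and vs are the initial and final rates. Plot kobs against inhibitor concentration and multiply the slope by (1 + [S]/Km) to obtain k2/K. Report k2 and K separately only if the plot clearly saturates.

5. For recovery, incubate 1 µM enzyme with 10 µM relebactam for 30 minutes. Spin-desalt, promptly dilute to about 25 pM in 200 µM nitrocefin, and read for one to two hours alongside identically treated uninhibited enzyme.

6. Fit the same equation, fixing vs to the control rate. The rate constant is koff, and the half-life is 0.693/koff. Repeat at another dilution, since faster recovery when more dilute indicates rebinding. If substrate runs down or recovery is too slow, hold the diluted complex without nitrocefin and assay aliquots over several hours.

Don't take koff from the intercept in step 4, which is usually too imprecise. Run three independent experiments, with avibactam as a reference if available, and send your collaborators the raw traces, fitting script, exact conditions and an aliquot of your enzyme. Have them match the buffer, its concentration and the salt. To compare with published values obtained in phosphate, add a run in that same buffer and report those constants as apparent.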